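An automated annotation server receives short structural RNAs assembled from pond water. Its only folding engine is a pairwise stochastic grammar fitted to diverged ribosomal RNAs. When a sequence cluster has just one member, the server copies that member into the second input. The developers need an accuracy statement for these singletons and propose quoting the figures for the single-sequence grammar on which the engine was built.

Borrowing those figures could overstate positive predictive value (PPV) by something approaching ten points, even though the sensitivity figure would be about right.

To see why, consider two sites copied unchanged into the second input. If the model pairs them, their conservation contributes P(base pair unchanged). If it leaves them unpaired, it contributes two separate probabilities. Copying therefore shifts the odds of pairing by approximately

Q = P(base pair unchanged) / [P(first unpaired base unchanged) × P(second unpaired base unchanged)].

Training on diverged RNAs with conserved stems can make Q exceed one. Every candidate pair in a copied sequence then tends to get a boost, whether real or not. More pairs are called without new information about which are right.

Calculate Q from the emission parameters. Because transitions also matter and this explanation has not been isolated experimentally, follow up by folding known RNAs alone and duplicated, with both grammars trained on the same structures. Publish sensitivity (correct/reference) and PPV (correct/predicted) for each mode. Add a single-sequence route for singletons, retaining duplication as a control.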